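An enzymologist naturally assumes that giving an inhibitor a head start can only help. Yet lomitapide, left for an hour with the crude membranes containing its target, can stop inhibiting altogether, possibly because neighbouring enzymes consume it.

Heparin is similarly expected to protect endothelial lipase, but the dissolved enzyme fades faster in its presence at body temperature. Nobody knows why. What these cases share is a supposedly harmless interval during which the material changes.

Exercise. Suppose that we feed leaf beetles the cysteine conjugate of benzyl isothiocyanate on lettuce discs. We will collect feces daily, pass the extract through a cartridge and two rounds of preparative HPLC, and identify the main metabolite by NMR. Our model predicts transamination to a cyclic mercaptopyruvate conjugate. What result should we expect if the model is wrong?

Solution. Here the supposedly harmless interval is purification. Given time, a labile substance is depleted and whatever it becomes builds up. An early metabolite could fade like the inhibition or the lipase activity, except that here we would collect its product. We might obtain exactly the predicted compound and accept a false model.

With sulforaphane, the mercaptopyruvate conjugate appears spontaneously during purification from a 4-amino analogue that keeps cysteine's nitrogen, so isolation cannot establish transamination. For the benzyl compound this remains a suspicion. Search fresh crude extract by LC-MS for a peak 0.984 Da lighter, and recheck after each step. Feed [¹³C₃,¹⁵N]cysteine-labelled conjugate too. If that peak retains all four labels, test amino-group oxidation before cloning aminotransferases.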